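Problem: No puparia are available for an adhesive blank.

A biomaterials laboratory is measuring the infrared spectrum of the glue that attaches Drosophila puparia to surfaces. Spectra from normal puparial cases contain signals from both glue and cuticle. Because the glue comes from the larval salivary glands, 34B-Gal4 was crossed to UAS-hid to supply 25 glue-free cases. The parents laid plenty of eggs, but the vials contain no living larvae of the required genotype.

Most people first set up more bottles. That is unlikely to help, because 34B with hid is lethal, as are the usual substitutes AB1, C147 and T155.

Likely cause: These drivers probably express hid in essential tissues as well as the glands. This is inferred from the deaths. Loss of the glands alone permits pupariation if food is soft.

Remedy: Switch to GawB-derived hsp70-Gal4 and omit heat shock entirely. This driver runs constitutively in the larval glands.

1. Check the stock record for GawB origin. An insertion on chromosome three works, whereas unrelated heat-shock constructs may not.
2. Test it with UAS-nuclear-GFP under your own conditions. Accept it if first, second and third instars show signal in the glands alone.
3. Mate it to a combined UAS-hid, UAS-nuclear-GFP stock, keeping the reporter cross as a control.
4. Hold cultures at 25°C from eggs to puparia. Never let them reach 30°C, even on the way to the instrument room, because heat can trigger killing throughout the animal. Expression stays restricted at 29°C, but there is little room for drift.
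5. Mix dry yeast with about an equal amount of water, serve it fresh and keep it damp. This probably compensates for lost lubrication.
6. Before accepting animals as blanks, check that they have no detectable glands and that controls have conspicuous ones. If other nuclei are green, look for accidental warming.
7. Count hatchlings and puparia in a small batch. Divide 25 by the lower confidence limit of the pupariating fraction to find the minimum number of hatchlings for production.

Limits: Yield, delay and the exact time of gland loss are not established, so allow slack in the schedule. If you try another driver, require both missing glands and survival on soft food, and abandon it if every larva dies.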